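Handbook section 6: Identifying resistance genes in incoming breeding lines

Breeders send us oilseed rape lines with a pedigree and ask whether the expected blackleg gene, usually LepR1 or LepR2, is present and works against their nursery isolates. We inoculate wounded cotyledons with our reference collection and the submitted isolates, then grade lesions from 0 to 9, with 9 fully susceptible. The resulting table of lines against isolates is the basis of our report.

Never read a mean above 6 as proof that a gene is absent or defeated. A line can carry the gene yet express it so weakly that avirulent isolates score 7 or higher. Steps 3 and 5 matter most.

1. Sow homozygous single-gene standards in one strongly expressing background, such as Topas, beside the submitted lines. Verify the seed, since lots with the same cultivar name may differ in their genes.
2. Put every isolate on the parent without R genes, and repeat unless it exceeds about 8 by day 14. Poor inoculum can imitate resistance.
3. Calibrate each standard with several avirulent isolates and one virulent isolate, and derive a cutoff for each gene. Expect around 2–5 and above 8, respectively. One avirulent control is inadequate because a weak background can restrict one such isolate while succumbing to another.
4. Grade about 32 lesions on eight seedlings at 10 and 14 days, keeping individual values. Mixed reactions or restriction followed by collapse suggest weak expression. Both dates are needed, because weak lines can score high early, and some cultivars merely delay virulent isolates and look resistant at first.
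5. Whenever an isolate scores high on a submitted line, test it on the strong standard carrying the expected gene. Disease close to that on the parent indicates virulence, so that isolate cannot reveal whether the submitted line has the gene. Clear resistance, with the parent fully diseased, indicates avirulence. The submitted line then either lacks the gene or expresses it poorly, and its identity needs independent confirmation.
6. Report pending cases as undetermined, with no advice to abandon the gene. Clear results on validated standards need no further background.

These ranges derive from few isolates in one laboratory, so check them against our controls and never use them to adjust scores. Field performance requires separate testing.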